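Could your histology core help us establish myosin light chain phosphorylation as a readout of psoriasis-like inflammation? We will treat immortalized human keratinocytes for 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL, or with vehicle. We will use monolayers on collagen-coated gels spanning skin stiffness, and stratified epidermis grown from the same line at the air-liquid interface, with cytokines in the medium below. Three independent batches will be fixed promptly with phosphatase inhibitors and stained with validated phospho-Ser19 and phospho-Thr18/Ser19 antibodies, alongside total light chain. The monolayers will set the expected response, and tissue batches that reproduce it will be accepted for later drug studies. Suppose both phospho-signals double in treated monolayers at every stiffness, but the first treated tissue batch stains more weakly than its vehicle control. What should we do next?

Prompt fixation with phosphatase inhibitors makes loss of phosphate an unlikely explanation, provided treated and vehicle tissues were handled together. Your antibodies are validated, and the total light chain stain will tell us whether there is simply less protein. Poor cytokine delivery is possible, but the medium feeds the basal cells from below, and failed delivery should leave the tissue resembling its control. It would not readily make the staining weaker. One batch could, of course, differ by chance.

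But why should the tissue move in the same direction as the monolayer? Your gels show that the doubling holds across stiffnesses, yet on every gel the cells are attached to collagen and behave largely like basal keratinocytes. In stratified epidermis, most cells have left the matrix, pull on one another through junctions and are differentiating. Myosin activity varies between those layers and can be substantial in the upper living ones, where it helps organize the barrier. Your monolayers have no real counterpart to that population.

These cytokines also disturb differentiation. They could therefore lower phosphorylation in the upper layers, even while raising it in basal cells, and the section as a whole would look weaker. If that is happening, your acceptance rule would discard tissues that responded properly and keep the unusual ones that happen to resemble a monolayer. The drug studies would then rest on batches selected for the wrong behavior. I cannot tell from one batch whether the decrease is real, but nothing here marks it as a failure.

I would keep this batch, drop agreement with the monolayers as the criterion, and finish all three as planned. We will measure each phospho-signal relative to total light chain separately in basal and suprabasal layers, against each batch's own vehicle. On adjacent sections, let us stain for S100A7 to establish independently that the cytokines worked. If it rises and phosphorylation consistently falls, that decrease is the response your tissue assay should be built around.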